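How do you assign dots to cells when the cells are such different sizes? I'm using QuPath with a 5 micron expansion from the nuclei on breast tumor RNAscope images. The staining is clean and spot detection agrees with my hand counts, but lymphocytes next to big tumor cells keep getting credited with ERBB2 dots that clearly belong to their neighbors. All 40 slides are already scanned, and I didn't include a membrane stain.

Make the expansion depend on cell type, which you can do on your existing scans. A uniform 5 microns pushes lymphocyte outlines into tumor cytoplasm.

- Detect nuclei and train a tumor, lymphocyte and stroma classifier on nuclear features, leaving out ERBB2 to avoid circularity.
- Rebuild the outlines by script, starting around 1 micron for lymphocytes and 5 to 8 for tumor cells, without overlaps. Then rerun spot detection with unchanged settings.
- Check a few hand-annotated, lymphocyte-rich fields before batching all 40.

Without scripting, you can run small and large expansions separately, taking lymphocyte counts from the first and tumor counts from the second, though bordering tumor cells will be undercounted. Some cytoplasm overlaps within the section thickness, so report lymphocytes touching tumor separately, or use dots per tumor area in crowded regions.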